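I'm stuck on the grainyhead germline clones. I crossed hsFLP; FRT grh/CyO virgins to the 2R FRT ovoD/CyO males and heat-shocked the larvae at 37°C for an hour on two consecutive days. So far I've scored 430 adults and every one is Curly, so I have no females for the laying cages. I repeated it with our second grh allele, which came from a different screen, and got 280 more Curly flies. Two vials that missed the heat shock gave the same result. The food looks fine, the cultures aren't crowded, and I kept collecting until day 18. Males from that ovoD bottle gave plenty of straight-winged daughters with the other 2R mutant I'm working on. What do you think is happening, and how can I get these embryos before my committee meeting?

The common 2R FRT ovoD chromosome is lethal over grh alleles, probably because ovoD is inserted in grh, so make your clones over GFP instead. Your results fit: two independent alleles die over it, your other mutant survives, and the unshocked vials rule out heat shock and clone induction. Another stock with the same insertion won't help.

Cross your virgins to matching FRT ubi-GFP males and heat-shock as before. Mate the straight-winged daughters to males without GFP, then hand-pick GFP-negative embryos early, before fixing. These come from mutant clones and will be a minority, so set up plenty of females.

Fathers carrying grh over a marked balancer remove zygotic grh from half the embryos. However, ftz-lacZ may go undetected without maternal grh, so missing stripes don't establish genotype. If well under half stain, validate another marker or report zygotic genotype as unknown.

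A shared background lethal is less likely, though possible if both alleles were recombined onto the same FRT chromosome. To check, cross ovoD males to a grh deficiency or a grh allele never put on that chromosome, and separately to the parental FRT stock. Missing straight-winged offspring with the deficiency or unrelated allele implicates the grh region. That takes about twelve days, so start the GFP cross now.

The quickest fallback is maternal GAL4 driving a grh shRNA in VALIUM20 or VALIUM22, which gives embryos in under three weeks once you have stocks. Verify the knockdown, and if the meeting is close, make this your priority.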